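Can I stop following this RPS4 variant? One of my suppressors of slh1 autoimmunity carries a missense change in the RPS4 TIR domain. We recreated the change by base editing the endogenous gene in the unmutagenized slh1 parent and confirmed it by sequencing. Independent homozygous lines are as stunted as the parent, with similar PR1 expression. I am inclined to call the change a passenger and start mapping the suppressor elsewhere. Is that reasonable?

Best answer: Yes, go ahead. Apparent activity can mislead when a TIR variant is overexpressed as a full-length receptor with its partner in tobacco. That assay can hide signaling defects, so you would also test the autoactive TIR fragment alone. Your variant, however, is expressed from its own locus in the background you screened. Those plants remain fully autoimmune, which directly shows that the change is not enough to suppress the phenotype. A fragment result would not alter that conclusion. Backcross the original suppressor and map the causal mutation as usual.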